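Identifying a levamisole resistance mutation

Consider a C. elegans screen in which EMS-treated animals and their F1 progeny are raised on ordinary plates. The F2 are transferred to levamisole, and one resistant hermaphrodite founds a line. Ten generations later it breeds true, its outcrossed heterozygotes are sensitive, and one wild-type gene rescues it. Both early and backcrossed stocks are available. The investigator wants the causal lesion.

Most people would sequence the backcrossed line against its parent and keep homozygous variants, and here that is correct. Early stocks and heterozygous calls become important when the founder was selected in the F1. Such an animal may depend on two heterozygous recessive mutations, one of which later fixes while its partner in an essential gene disappears. This founder was selected in the F2, when a recessive allele could already be homozygous, so its resistance needs no further explanation. Find the homozygous lesion in the rescuing gene and confirm it by recreating it.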